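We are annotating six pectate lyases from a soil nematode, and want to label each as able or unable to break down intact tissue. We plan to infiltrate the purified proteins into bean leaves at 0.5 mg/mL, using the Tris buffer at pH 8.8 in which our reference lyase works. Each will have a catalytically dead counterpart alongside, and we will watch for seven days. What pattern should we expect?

Many people would fear mistaking infiltration wounds for enzyme damage, but your dead counterparts will reveal those. The weak point is that conditions chosen for one member of a group will be used to pass judgment on the rest. Any member with a different working range can then seem to lack an ability that it has. Something similar happens when indole protects bacteria from an antibiotic. A mutant can look unprotected at the dose that suits the wild type, yet be protected at another.

Expect your positives to be biased towards enzymes that resemble the reference in liking alkali. Coming from one animal is no guarantee of similarity, since optima within a single organism's lyase family can run from about pH 4 to 9. I can't say whether yours include an acid-preferring enzyme, but if so, it may leave the leaf firm and be labelled unable.

Buffer pH can decide whether maceration happens at all, so first measure each protein's activity on polygalacturonate across pH 3.8 to 10. Dialyze it and its dead counterpart into buffer at its optimum, then recheck concentration and activity. Infiltrate beside the matching dialysate, because acid or alkali alone can injure leaves. Record softening separately from dry necrosis, and attach the tested pH to every label.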